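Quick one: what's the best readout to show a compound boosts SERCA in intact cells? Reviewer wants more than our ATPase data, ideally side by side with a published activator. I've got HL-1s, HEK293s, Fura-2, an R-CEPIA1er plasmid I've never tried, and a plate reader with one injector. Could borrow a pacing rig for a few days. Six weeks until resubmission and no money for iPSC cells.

I'd measure ER refilling rate with R-CEPIA1er in HEK293s, since it reports calcium entering the store and needs only one injection.

Transfect, seed on poly-D-lysine and read at 48 hours, at about 560 nm excitation and 600 nm emission. Deplete stores for 10 to 15 minutes with 10 to 20 µM cyclopiazonic acid in calcium-free buffer with 0.5 mM EGTA. Wash thoroughly with calcium-free buffer, then inject calcium to 2 mM and record for five to ten minutes.

Compare a dose range of your compound with vehicle and CDN1163 (1 to 10 µM), pretreating for an hour and keeping them present. Include 1 µM thapsigargin with and without your compound, which should abolish refilling. Report initial slope and plateau from at least three independent transfections. Effects may be modest, even with CDN1163.

Refilling also depends on store-operated entry, so run Fura-2 calcium add-back in thapsigargin-treated cells to check that your compound isn't simply increasing influx.

Pilot the plasmid this week and reserve the rig for week three. If the signal is too dim, pace Fura-2-loaded HL-1s at 1 Hz and compare decay constants. Faster paced decay with unchanged decay in 10 mM caffeine points to SERCA. Make that your first choice if the paper's claim is specifically cardiac, because HEK293s mainly express SERCA2b and lack phospholamban. In HL-1s, CDN1163 itself can markedly slow the caffeine decay, possibly through the sodium/calcium exchanger, so record for two to three minutes and judge each compound against vehicle.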